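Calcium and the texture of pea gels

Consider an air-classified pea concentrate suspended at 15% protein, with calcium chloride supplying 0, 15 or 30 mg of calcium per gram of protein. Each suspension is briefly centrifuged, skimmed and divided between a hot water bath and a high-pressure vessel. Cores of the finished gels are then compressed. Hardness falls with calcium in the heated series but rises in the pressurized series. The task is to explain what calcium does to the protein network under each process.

Hardness alone cannot answer this, because it reflects defects as well as network strength. Calcium can turn the suspension into a weak gel that holds air through a brief spin. Heat merges the bubbles into voids, whereas pressure shrinks them. The bias recurs in every batch, so replication will not remove it.

Measure the storage modulus, G′, of each set gel, since voids generally affect it less than they affect fracture. Use a roughened plate, locate the linear range with a strain sweep, and compare at 1 rad/s. Compress matching cores twice to obtain hardness and cohesiveness, the second force area divided by the first. Photograph cut cross-sections from every treatment.

Suspect defects when hardness and cohesiveness fall, G′ holds and voids grow. A weaker network is plausible when hardness and G′ both fall without visible voids. A rise in both supports reinforcement, although pH changes and expelled liquid may contribute.

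The link between voids and softness rests on visual evidence, and coarse aggregation may also matter. Check it by degassing before gently adding calcium, then seeing whether voids decrease and hardness recovers.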